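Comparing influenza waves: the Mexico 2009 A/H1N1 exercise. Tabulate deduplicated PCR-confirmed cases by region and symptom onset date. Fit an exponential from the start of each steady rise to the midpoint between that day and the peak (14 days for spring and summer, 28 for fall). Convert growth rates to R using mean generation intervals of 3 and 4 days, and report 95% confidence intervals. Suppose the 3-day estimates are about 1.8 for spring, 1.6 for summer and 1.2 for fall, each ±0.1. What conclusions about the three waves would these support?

At face value, all three waves grew, with each case producing about 1.8 others in spring, 1.6 in summer and 1.2 in fall. Using the simple relation R = 1 + rT, the growth rates are roughly 0.27, 0.20 and 0.07 per day. A 4-day interval raises R to about 2.1, 1.8 and 1.3 without changing the order.

What could undo this is a change in detection within a fitting window. Missing a constant fraction of cases leaves the slope intact, but expanding testing steepens it, and the spring rise coincided with a new virus being recognised and a national alert. Doubling the fraction confirmed over 14 days would add about 0.05 per day, or 0.15 to R. That is nearly the whole spring–summer gap, and the confidence intervals do not include this error. Explaining the summer–fall gap would require roughly a sixfold rise in detection within two weeks, much less plausible once surveillance was established.

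The broad contrast therefore holds: transmission was self-sustaining in every wave and appreciably slower in fall. These are effective reproduction numbers, reflecting immunity, behaviour, season and the regions affected, so they do not show that the virus itself weakened or that fall had fewer cases. Spring and summer are best described as similarly fast, with spring's small lead unestablished and its estimate possibly inflated.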